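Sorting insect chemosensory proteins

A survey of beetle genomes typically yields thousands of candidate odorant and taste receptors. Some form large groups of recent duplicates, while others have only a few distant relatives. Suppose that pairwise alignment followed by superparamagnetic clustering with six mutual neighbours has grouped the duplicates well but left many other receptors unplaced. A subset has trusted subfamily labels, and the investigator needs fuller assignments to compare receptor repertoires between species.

The usual remedy is to rerun everything with a much larger neighbour number, K, and attribute any lost accuracy to the distant receptors. This overlooks the edges added to groups that were already correct. Their members can account for most of the extra errors, even while the newly placed receptors are largely right.

Instead, increase K through 2, 6, 20, 64 and all neighbours. At each stage, scan temperature and collect the leaves, meaning clusters that melt without dividing into two or more groups of at least three. Fix their membership permanently. Pass on only the unplaced receptors and, from each leaf, the member with the lowest total distance to its companions. That representative retains its first assignment. Expect a modest coverage gain, on the order of several percent, and remember that early misplacements persist.

Evidence on where the errors fall is narrow, so check your own fixed-K runs by scoring retained, gained and lost receptors separately. The net error increase is the change among retained receptors, plus errors among those gained, minus former errors among those lost. Stop staging when additions become too unreliable for comparing species.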